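Rounded cells and no vessels are what the inhibitor DAPT leaves in stem cell cultures given growth factors. Without those supplements, treated vessels cover a normal area, although untreated cultures look much alike in either medium. A treatment's power can thus depend on an accompanying signal that the controls never reveal.

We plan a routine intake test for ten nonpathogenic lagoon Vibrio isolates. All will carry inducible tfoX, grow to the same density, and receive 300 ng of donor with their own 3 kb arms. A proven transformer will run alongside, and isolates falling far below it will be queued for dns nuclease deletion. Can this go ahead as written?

One treatment is being scored without varying what accompanies it, so a weak response may merely reflect an absent co-signal. TfoX needs the regulator QstR much as DAPT's full effect needs supplements. Here, though, the cells make the co-signal themselves, and matching their density doesn't equalise it. Some may score misleadingly low and be sent for unnecessary deletions.

Test for a QstR shortage first. Co-expression can lift a weak isolate more than 100-fold, although examples are few and the explanation is inferred.

1. Build one inducible operon with tfoX followed by qstR.
2. Run it beside tfoX and empty vector in every isolate.
3. Compare log frequencies, expecting gains mainly where transformants are rare but real.
4. For isolates that stay weak, check quorum sensing and competence transcripts before turning to dns.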